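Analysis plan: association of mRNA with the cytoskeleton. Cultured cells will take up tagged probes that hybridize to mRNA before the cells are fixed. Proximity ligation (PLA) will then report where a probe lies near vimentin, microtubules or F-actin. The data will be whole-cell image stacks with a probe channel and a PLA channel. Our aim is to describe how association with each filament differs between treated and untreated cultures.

We will match fixation to each protein partner, using methanol for 10 minutes followed by acetone for 2 minutes for vimentin and microtubules. Actin samples will receive 1% paraformaldehyde (PFA) in PBS for 10 minutes and 0.2% Triton X-100 for 5 minutes, since methanol spoils phalloidin binding.

Using PFA throughout would seem safer for RNA. However, probes hybridized in living cells withstand the solvents, whereas PFA can depress vimentin PLA counts, even in a stabilizing buffer. Immunofluorescence may give no warning.

The size of this effect is uncertain, and the case for microtubules is only qualitative. We will therefore compare fixatives by PLA for both antibodies, on roughly 30 cells per fixative, and repeat the comparison. We will accept the preparation with the most specific signal, provided that probe volume and filament structure are preserved. PLA should overlap no more than about 0.2% of untagged probe volume, and depolymerization should nearly eliminate puncta.

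Our endpoints will be puncta divided by probe volume and the percentage of probe volume overlapping PLA signal. Both are relative, so treatments will be compared within each filament.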